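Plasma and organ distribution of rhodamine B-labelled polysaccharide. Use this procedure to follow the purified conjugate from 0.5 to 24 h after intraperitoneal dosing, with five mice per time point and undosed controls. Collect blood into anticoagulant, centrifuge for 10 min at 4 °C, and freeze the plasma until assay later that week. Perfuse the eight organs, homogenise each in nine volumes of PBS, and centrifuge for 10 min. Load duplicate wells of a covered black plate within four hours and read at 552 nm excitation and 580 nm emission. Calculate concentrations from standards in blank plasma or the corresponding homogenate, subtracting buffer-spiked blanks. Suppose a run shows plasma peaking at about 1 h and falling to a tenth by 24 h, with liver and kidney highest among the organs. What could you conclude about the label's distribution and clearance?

The samples wait before they are read, with plasma frozen for several days and homogenates held for up to four hours, so the calculation assumes that their fluorescence survives the wait. To create the observed pattern, storage would have to remove about 90% of the signal selectively from late plasma samples, or change some organs enough to reorder them.

That is implausible under these conditions. Rhodamine B is a robust dye whose fluorescence varies little around neutral pH. A few days frozen and a single thaw should have little effect, and covering the plate limits bleaching and evaporation. Enzymes in a homogenate could cut the chain or release some dye, but the products would still fluoresce at about the same wavelengths. Plasma from every time point is handled in the same way, so any small proportional loss would leave the shape of the curve essentially intact. Standards in the corresponding matrix account for differences in quenching between tissues, and the blanks remove their background. The holding times are acceptable as written.

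The run therefore shows that the label moves rapidly from the peritoneal cavity into the circulation, peaks at about 1 h, and falls by about 90% by 24 h. This is a little over three halvings in 23 h, or an average apparent half-life of roughly 7 h, although the intermediate points may reveal a fast distribution phase followed by a slower tail. The fall reflects both tissue uptake and elimination.

Liver and kidney contain the highest label concentrations among the eight organs, and perfusion makes trapped blood an unlikely explanation. This pattern is consistent with hepatic uptake and with renal filtration and tubular retention, making these organs the likely main sites of clearance. Report the results as conjugate equivalents per millilitre of plasma or per gram of tissue, allowing for the tenfold homogenate dilution.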